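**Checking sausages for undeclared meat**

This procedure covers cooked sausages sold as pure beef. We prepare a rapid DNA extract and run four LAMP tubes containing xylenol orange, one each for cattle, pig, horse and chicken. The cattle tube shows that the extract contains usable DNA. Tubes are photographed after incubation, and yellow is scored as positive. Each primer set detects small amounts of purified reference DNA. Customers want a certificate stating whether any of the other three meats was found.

A yellow cattle tube cannot vouch for the other reactions. Each must lower its own pH from about 8.5 to below 6.7, and a single primer set may make product in sausage extract without reaching that point. Steps 1, 2 and 6 are the main protection against a false certificate.

1. **Prepare spiked sausage for every species.** Blend each meat into verified beef sausage mix in replicate tenfold dilutions spanning the reporting limit. Cook and extract normally, because purified DNA can conceal a weakness that appears in real extracts.
2. **Obtain three readings.** Record the colour, run the finished reactions on a gel, and test the same extracts by qPCR or buffered LAMP. A ladder without yellow identifies a readout failure, whereas a positive from the independent assay alone suggests poorer amplification. Open tubes in a separate area, since their contents readily contaminate new reactions.
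3. **Flag species with a worse limit by colour.** Look especially hard at slow primer sets, which may not release enough acid before reading time.
4. **Try to improve flagged assays.** Extend incubation, for example from 75 to 90 minutes, and test dye concentrations across 0.03–0.12 mM on weak positives, because excess dye can hide them. Revalidate any change and recheck negative controls, as longer runs can produce false positives.
5. **Estimate sensitivity for each species.** Divide the number positive by both colour and qPCR by the number positive by qPCR, and attach a confidence interval. A handful of positives cannot establish that the methods are equivalent.
6. **Confirm before certifying.** When the cattle tube is positive, retest negative results for flagged or unvalidated species by qPCR or buffered LAMP. A blank gel is weaker evidence. Without a retest, the certificate must read "not detected by colour, unconfirmed".
7. **Exempt assays that match the reference in this product.** They need no routine confirmation. Evidence from other foods is limited and cannot predict the size of any loss in sausage, so the spiked series decides.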